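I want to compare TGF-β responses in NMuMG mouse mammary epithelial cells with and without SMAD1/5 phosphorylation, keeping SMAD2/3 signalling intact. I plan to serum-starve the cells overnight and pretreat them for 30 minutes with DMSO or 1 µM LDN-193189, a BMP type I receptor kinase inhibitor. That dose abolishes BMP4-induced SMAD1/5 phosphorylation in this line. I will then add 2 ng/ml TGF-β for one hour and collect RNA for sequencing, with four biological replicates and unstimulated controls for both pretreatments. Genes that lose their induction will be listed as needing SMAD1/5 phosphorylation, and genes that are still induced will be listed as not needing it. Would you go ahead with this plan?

The inhibitor dose was validated against BMP4, but the experiment uses TGF-β, and the two ligands reach SMAD1/5 differently. BMP4 signals through BMP type I receptors directly. TGF-β requires its own type I receptor, ALK5, which can activate the BMP-type receptor ACVR1 within a mixed complex. LDN-193189 inhibits ACVR1, so I expect substantial suppression. Still, abolishing one ligand's signal does not establish that the other's is abolished. Any remaining phosphorylation could sustain sensitive genes, which would then be wrongly listed as independent.

The comparison also assumes that SMAD2/3 signalling is equal in both arms. LDN-193189 blocks BMP receptors at low nanomolar concentrations, but its selectivity is finite, and 1 µM is high enough to risk partial inhibition of ALK5 and other kinases. If SMAD2/3 activation fell, ordinary targets could lose induction and be wrongly listed as needing SMAD1/5. The BMP4 result says nothing about this, and four replicates would only measure the error more precisely.

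The drug will also suppress basal BMP signalling, lowering the starting expression of genes such as Id1. That could distort fold changes, but unstimulated controls for both pretreatments let me separate baseline shifts from changes in the response. Overnight starvation is shared by all groups, so it does not confound them. One hour suits the early, transient SMAD1/5 signal and limits secondary transcription, so the timing seems sound for identifying immediate targets.

Both gene lists thus depend on a separation of pathways that has not been shown with the relevant ligand. It may well hold, but I am not confident enough to interpret the sequencing on that assumption.

Before collecting RNA, I would run a short LDN-193189 titration including 1 µM, using 2 ng/ml TGF-β under the planned conditions and blotting for phosphorylated SMAD1/5, SMAD2 and SMAD3 at 30 and 60 minutes. I would sequence at the lowest dose that removes the SMAD1/5 signal while preserving SMAD2/3 activation, and only if such a dose exists.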